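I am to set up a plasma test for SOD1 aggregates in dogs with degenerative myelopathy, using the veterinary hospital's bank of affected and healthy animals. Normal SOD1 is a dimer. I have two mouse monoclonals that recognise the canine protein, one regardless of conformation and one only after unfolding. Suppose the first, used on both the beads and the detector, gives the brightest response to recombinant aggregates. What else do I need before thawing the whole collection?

I need to see what healthy dog plasma reads. In human plasma assays for p53, which is also oligomeric, a conformation-insensitive antibody paired with itself can win on recombinant aggregates and still leave controls almost as high as patients. I don't know that canine SOD1 behaves this way, but it is a risk, and no amount of purified protein will reveal it.

First, I'll use the recombinant aggregates simply to establish that my reagents function. I'll prepare two formats, both capturing with the general antibody. One will detect with that same antibody, and the other with the unfolding-dependent one. The second design works better for p53, but I can't assume that its advantage transfers, so both remain candidates.

Next, I'll spend about one plate on roughly ten affected and ten healthy dogs, putting every sample through both formats alongside blanks. This is the step that decides things. I want to see how close the healthy dogs sit to the blank and how much they overlap with the affected dogs.

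If healthy dogs read high, I'll be tempted to blame the dimer, since two accessible copies of an epitope are enough to complete a same-antibody sandwich. But antibodies in the plasma might also link my two mouse reagents. I'll rerun a few high samples with excess non-immune mouse IgG. In separate wells, I'll try them on beads bearing an irrelevant antibody of the same isotype.

Should the IgG abolish the signal, or the irrelevant beads give it too, I'll improve the blocking and repeat the comparison. Should neither happen, the dimer becomes a better guess, though I would need to fractionate the plasma by size before naming it.

If the same-antibody format keeps healthy dogs near the blank and apart from affected dogs, I'll use it. Otherwise, I'll commit the collection to whichever format separates the dogs better, even if it is the dimmer one.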